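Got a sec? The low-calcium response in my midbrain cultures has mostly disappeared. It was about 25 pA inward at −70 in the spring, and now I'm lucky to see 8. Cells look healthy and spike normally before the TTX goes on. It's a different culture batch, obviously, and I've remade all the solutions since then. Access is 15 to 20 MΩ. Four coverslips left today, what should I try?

I'd bet on the remade low-calcium solution first, and it's the quickest thing to fix today. Compare it with your spring notes, especially magnesium: if you lowered both divalents then and only calcium now, that could explain the loss. Check the calcium dilution too. Make a fresh batch to the spring recipe using someone else's stocks or commercial 1 M solutions.

Next is delivery. Slow exchange blunts the response, and leftover gadolinium can block it if you've used any on that rig. Before spending a coverslip, run dye through to check the exchange, and replace any reservoir or tubing that has held gadolinium. Third is the culture, since younger or smaller cells, or fewer dopamine neurons, could give less current while spiking normally. Your access is fine, as it costs under a millivolt at these currents.

On the first coverslip, compare your current and fresh low-calcium solutions in the same cell at −70, about two minutes each with a wash between. If the fresh one restores the response, confirm it on the second and use the other two for data.

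If both are weak, use the second for a brief, stronger challenge with 0.1 mM calcium and no added magnesium, or no added calcium either if that's already your recipe. A large, reversible response suggests the channels are there and your usual divalents aren't low enough at the cell. On the third, try a spring aliquot of internal or a labmate's with fresh ATP and GTP, since the response can depend on G-protein signaling. Use the fourth to repeat whatever helped, finishing with 10 µM gadolinium in HEPES bath to check the block.

If nothing helps, the culture becomes the likeliest cause. Compare days in vitro, capacitance and pA/pF with spring, and fix that last coverslip for tyrosine hydroxylase staining instead. Then try an age-matched batch with today's fresh solutions.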